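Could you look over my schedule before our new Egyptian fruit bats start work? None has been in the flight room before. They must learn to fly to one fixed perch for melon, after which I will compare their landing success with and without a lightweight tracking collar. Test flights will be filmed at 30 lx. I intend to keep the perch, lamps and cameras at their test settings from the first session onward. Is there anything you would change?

Your schedule is fine as it stands. Using test conditions from the start becomes risky when it means asking inexperienced fruit bats to learn a location in near darkness, around 1 lx or less. Your tests run at 30 lx, which already lets them see the room while learning, so a single training stage will do.

Mark the perch position and let the bats explore until they find the melon. Hang some out of reach in closed mesh containers elsewhere, so that odor alone does not identify the perch. Then release each bat from changing positions, with a three-minute break after landings, until it manages 80% success two days in a row. Credit landings made after more than one approach, and note which were direct.

Accustom the animals to the collars before collecting data. Fly each bat both with and without its collar, in balanced order, and compare the two conditions within individuals. Leave the lamps at 30 lx throughout, since nothing in your question calls for dim practice.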